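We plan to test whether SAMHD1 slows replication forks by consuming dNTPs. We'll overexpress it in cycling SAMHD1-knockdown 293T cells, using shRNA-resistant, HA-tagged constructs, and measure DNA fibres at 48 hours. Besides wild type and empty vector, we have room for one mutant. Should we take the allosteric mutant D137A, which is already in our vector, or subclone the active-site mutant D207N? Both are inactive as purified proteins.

The usual worry would be that the knockdown silences your constructs, but their shRNA resistance covers that. I'd think more about asking a single substitution to stand for the complete absence of a function. Such changes often just make an event less likely, and with enough molecules or a sensitive readout it still registers. Channel physiologists meet this in CLC-0 Y512A, whose slow gate is described as staying open but closes often enough to distort measurements of its fast gate.

In your case, D137A hampers the enzyme's activation while leaving its catalytic residues intact, and transfection will fill the cells with it. If it consumed enough dNTPs to slow forks, you would conclude that slowing needs no hydrolysis, and might abandon a correct hypothesis.

Overexpressed D137A can actually bring pools partway from empty-vector to wild-type levels in these cells. Abundance is only one possible explanation, and results differ between labs, so verify the behaviour of whatever you use.

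I would subclone D207N. Adjust the DNA amounts until its HA signal matches wild type, and extract dNTPs from sister wells when you label the fibres. For each dNTP, divide its drop from empty vector by the wild-type drop. Treat it as your null if that ratio stays near zero across independent transfections.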